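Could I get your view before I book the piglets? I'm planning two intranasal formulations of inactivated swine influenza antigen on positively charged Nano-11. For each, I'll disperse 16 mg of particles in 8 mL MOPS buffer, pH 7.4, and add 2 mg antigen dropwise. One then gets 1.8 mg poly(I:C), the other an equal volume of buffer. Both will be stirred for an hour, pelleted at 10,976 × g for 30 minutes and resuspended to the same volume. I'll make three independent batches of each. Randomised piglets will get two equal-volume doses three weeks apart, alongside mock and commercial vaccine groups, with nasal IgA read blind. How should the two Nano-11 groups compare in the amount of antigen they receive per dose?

Both preparations start with 2 mg of antigen and end in the same volume, so the dose depends on how much comes down in the pellet. What gives me pause is that poly(I:C) is strongly negative and could push antigen off the particles into the supernatant you discard.

For that to matter, it would have to use up most of the binding capacity and dislodge antigen already attached. Your 1.8 mg carries roughly 5 µmol of negative charge. The 16 mg of particles contains roughly 80 µmol of sugar units, so a net positive charge on even one in five would give about three times that much. I don't know your lot's substitution or how much is accessible, but you also have over four times as much particle as total cargo by mass, which makes spare capacity plausible.

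The order of addition helps too. The antigen binds first, and inactivated virus is large and attaches at many points, so it should come off slowly in a dilute buffer. Poly(I:C) can more easily settle on unoccupied surface. I'd expect it to lower the particles' positive charge while displacing little antigen. Assaying the six supernatants for protein will give you the actual loading to report.

I'd book the piglets expecting both groups to receive about the same antigen per dose: most of the 2 mg, divided by the number of doses per batch.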